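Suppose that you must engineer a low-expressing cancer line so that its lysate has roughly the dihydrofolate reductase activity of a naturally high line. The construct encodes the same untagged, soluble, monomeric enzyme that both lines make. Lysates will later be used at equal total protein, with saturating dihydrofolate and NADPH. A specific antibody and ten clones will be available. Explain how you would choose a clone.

A model answer can dismiss unequal antibody recognition at once, because the added and native proteins are identical. The more interesting issue is whether an added protein does as much work per molecule as a native one. It may not if it must win a limited partner from existing users. Thus added SLC7A11 tends to give less cystine uptake than its band predicts, probably because other transporters occupy SLC3A2, and such lines must be matched by uptake.

That problem requires a shared necessity in short supply. This enzyme works as a single chain, needs no escort to a membrane, and will receive both substrates in excess, so there is nothing to compete for. Abundance is therefore a reasonable guide. Blot equal amounts of soluble lysate from the clones and reference, within the linear detection range, and choose the clone with the closest band.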